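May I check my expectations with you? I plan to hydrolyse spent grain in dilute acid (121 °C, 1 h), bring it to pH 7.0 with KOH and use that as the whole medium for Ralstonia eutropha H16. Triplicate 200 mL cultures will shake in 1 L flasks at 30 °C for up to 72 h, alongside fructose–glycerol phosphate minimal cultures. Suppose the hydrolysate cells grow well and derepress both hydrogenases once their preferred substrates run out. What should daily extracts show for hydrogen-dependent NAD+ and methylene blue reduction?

I'd expect both activities to start low and rise once the preferred substrates run out. NAD+ reduction reports the soluble hydrogenase, while methylene blue reduction is the usual readout for the membrane-bound enzyme, although the soluble one can contribute in unfractionated extracts.

Could pH drift undo that, given that you add no buffer? Consuming organic acids and amino acids would tend to make the medium alkaline, though peptides and phosphate from the grain will cushion it somewhat. To erase the pattern, the drift would have to stall growth or enzyme synthesis, and your premise is that the cells grow well and derepress. They also regulate their cytoplasmic pH, and extracts from both media will be assayed in the same buffers. Drift might shift the peak height somewhat, but it shouldn't remove the rise.

So your expectation holds. Both hydrogen-dependent activities should be clear in the later hydrolysate extracts, probably by roughly 48 to 72 h, much as they rise in the minimal cultures after the switch from fructose to glycerol.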